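In one-tube, in vitro T7 transcription, two outward-facing (divergent) promoters, each with its own target copy, yield about three to seven times more double-stranded RNA (dsRNA) than inward-facing (convergent) promoters flanking one copy. The usual convergent template therefore sacrifices yield. Collisions between opposing polymerases are a possible explanation, though convergent templates might instead make unbalanced or poorly paired strands that are lost during cleanup.

The gain holds for targets of about 120–1,500 bp, whether transcription stops at terminators or runs off cut DNA ends. For higher yield, build this insert from left to right:

1. Start with three terminators (T7, rrnB T1, T7) that stop leftward transcription.
2. Add the target.
3. Add a leftward T7 promoter, a 225 bp spacer and a rightward T7 promoter. Longer spacers bring no benefit.
4. Repeat the target in the same orientation, since inverting it makes both promoters produce the same strand.
5. Finish with three terminators that stop rightward transcription.

Verify that both copies survive cloning, then linearize the plasmid in its backbone, keeping the terminators attached. For targets of about 120–400 bp, terminators give fewer apparent multimers (larger RNA species) than run-off transcription in either layout. The product is cleaner only after RNase T1 trims its single-stranded tails.

A workable recipe uses the HiScribe T7 High Yield kit with 250 fmol of template per 20 µL for two hours at 37°C. Treat with 2 U of TURBO DNase for 20 minutes at 37°C, trim with RNase T1, and purify. Then calculate yield:

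dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL).

Also run a native gel, because some targets give shorter duplexes in either layout. If run-off products show bands above the full-length one and purity matters, use terminators with trimming. Otherwise, run-off is usable, though it can yield less.

The gain isn't established for other kits, longer or larger reactions, T3 or SP6 polymerases, or cell lysates. In those cases, run a small pilot with equimolar convergent and divergent templates under your own conditions. Trim and purify both identically, then compare A260 and the full-length band. Switch if divergent clearly wins, and otherwise keep convergent.

The ranking changes inside E. coli HT115(DE3). There, convergent promoters match divergent ones or give up to about twice as much for targets of roughly 260–1,500 bp, while divergent promoters double the yield of a 120 bp target. Sequence rather than length could account for that difference.

Keep convergent templates for longer targets in those cells, or whenever they already supply enough good dsRNA. When you need more from an in vitro T7 reaction, build the divergent template.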